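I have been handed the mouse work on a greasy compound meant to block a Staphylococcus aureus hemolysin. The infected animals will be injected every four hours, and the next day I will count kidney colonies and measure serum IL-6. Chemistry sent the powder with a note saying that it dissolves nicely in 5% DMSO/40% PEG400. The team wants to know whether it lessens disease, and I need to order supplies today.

I need an inactive vehicle before I need a convenient one. PEG400 inhibits Pseudomonas at this strength, and the mixture can lower organ counts and inflammation far from the injection. A matched control cannot restore a benefit that the solvent has already hidden. Staphylococcus may respond differently, so I must check. I will order hydroxypropyl-β-cyclodextrin, try 10–20% w/v in water, and run growth curves. Then I will compare it with equal-volume saline in infected mice on our schedule, accepting it only if both readouts barely move relative to the benefit we expect.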